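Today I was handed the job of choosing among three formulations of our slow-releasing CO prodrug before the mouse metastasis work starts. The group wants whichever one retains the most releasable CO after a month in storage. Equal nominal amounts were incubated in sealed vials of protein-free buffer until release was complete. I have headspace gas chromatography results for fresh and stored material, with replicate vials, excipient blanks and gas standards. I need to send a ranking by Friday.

My first thought is whether measured CO is a fair basis for a choice. It would worry me if these were organs from dosed mice. Tissue carries its own CO, probably bound to hemoproteins, and variation in that pool can swamp the contribution of a dose that works. In that case I would need tumor response against the CO-depleted product, together with tolerability.

These vials hold protein-free buffer, though. There is no endogenous pool, and the released gas accumulates in a closed space. The CO peak measures just what I have been asked about, so I can rank on it in the ordinary way.

I will convert peak areas to amounts with the standards, confirm that they lie within the calibrated range, and subtract the matching blanks. For each formulation I will divide the stored yield by the fresh yield and calculate a confidence interval from the replicates. The highest retention wins, and I will say so if the leaders are too close to separate. The data in hand are enough for Friday.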